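Dear student,

When replicate enzyme tests all fail to find a certain sugar polymer in concentrated diatom medium, it is tempting to declare it absent. It may be there nonetheless, with other polymers possibly inhibiting the detecting enzymes. Replicates agree because each carries the same interference, as they would in any assay of an impure sample.

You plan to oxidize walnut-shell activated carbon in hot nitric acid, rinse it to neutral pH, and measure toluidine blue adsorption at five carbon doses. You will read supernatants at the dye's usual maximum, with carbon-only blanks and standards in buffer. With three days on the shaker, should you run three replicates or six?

Before counting tubes, notice that only your samples will contain whatever the solid gives off. If that dampens the signal, repetition just makes a wrong answer more precise. Residual dye is your version of the overlooked polymer, and carbon fragments would be its troublesome neighbors, though they would act on a spectrum instead of an enzyme. You would probably overestimate adsorption in every affected tube.

Nitric-oxidized biochar can, after repeated washing, still leach material that seems to bind dye and red-shift its band about 35 nm. A sorbent-only blank cannot repair that. For your carbon this is only a suspicion, so spend the first day settling it. Prepare dye-free leachates at your doses and contact time, remove the solid, add known dye, and compare blank-corrected spectra with buffer standards. Scan trial supernatants too. If position, shape and response agree, let the trial's scatter set your replication. If not, withhold percentages and use the remaining days to start validating chromatography with spike recovery.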